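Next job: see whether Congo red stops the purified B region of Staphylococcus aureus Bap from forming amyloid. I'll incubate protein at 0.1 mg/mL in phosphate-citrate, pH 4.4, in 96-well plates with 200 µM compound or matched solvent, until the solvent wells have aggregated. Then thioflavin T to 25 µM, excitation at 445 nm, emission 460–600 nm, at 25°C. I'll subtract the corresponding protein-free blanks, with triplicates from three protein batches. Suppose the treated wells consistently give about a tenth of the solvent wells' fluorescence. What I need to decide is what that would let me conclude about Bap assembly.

A tenfold drop would not let me conclude that Congo red inhibits Bap assembly. I could get that reading with just as much amyloid in the treated wells as in the controls.

One concern is whether the compound displaces thioflavin T, and here that is quite plausible. Congo red is itself an amyloid-binding dye, present at eight times the concentration of thioflavin T and in roughly hundredfold or greater excess over the protein. It also reaches any fibrils first, so it can block the reporter or quench it once bound.

The optics are an even more certain problem. Congo red absorbs broadly around 500 nm, overlapping both the 445 nm excitation and the emission peak near 485 nm. At 200 µM, its absorbance across a well would be roughly one or more, enough to remove most of the signal unaided. Protein-free blanks only subtract background and cannot restore absorbed light. Three protein batches would simply reproduce the same artefact.

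I'll add 200 µM Congo red to already aggregated Bap just before the thioflavin T. If fluorescence immediately falls to a similar level, interference is sufficient to explain the result, although real inhibition could still be hidden beneath it. To judge assembly itself, I'll spin down treated and solvent samples, compare pellet and supernatant by SDS-PAGE, and look for fibrils by electron microscopy. More soluble Bap and fewer fibrils would support inhibition.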